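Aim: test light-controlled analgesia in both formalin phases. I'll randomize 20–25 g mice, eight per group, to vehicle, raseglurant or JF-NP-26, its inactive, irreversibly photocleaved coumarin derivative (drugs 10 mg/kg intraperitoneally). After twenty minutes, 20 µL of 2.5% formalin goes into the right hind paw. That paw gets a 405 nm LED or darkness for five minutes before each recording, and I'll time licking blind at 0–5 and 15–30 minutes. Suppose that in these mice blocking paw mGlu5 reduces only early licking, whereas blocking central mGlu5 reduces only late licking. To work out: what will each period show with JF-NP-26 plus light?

JF-NP-26 circulates throughout the body but releases raseglurant only where light reaches it. Although 405 nm light penetrates tissue poorly, mouse paw skin is thin and its nerve endings are superficial, so local activation is plausible. The first illumination must finish just before formalin injection, leaving active drug in place for the early period.

Because cleavage is irreversible, released raseglurant can leave the paw and reach the central nervous system before the late period. Whether that matters depends on quantity. A hind paw represents roughly 0.5–1% of body mass. Blood flow renews its supply of caged drug, but at roughly 0.02–0.1 mL per minute, ten minutes of illumination exposes at most about 1 mL of blood, against a distribution volume probably of tens of millilitres. Even complete conversion would release only a few percent of the dose, and absorption by haemoglobin will make conversion incomplete. Since the cage also accounts for about half the compound's mass, systemic exposure should be roughly equivalent to 0.1 mg/kg of raseglurant or less, far below the 10 mg/kg comparator. Substantial central blockade is therefore unlikely.

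JF-NP-26 plus light should reduce licking at 0–5 minutes, while licking at 15–30 minutes should remain close to that of illuminated vehicle controls. The second illumination renews blockade in the paw, which by the stated assumption does not affect late licking. Systemic raseglurant should reduce both phases, and JF-NP-26 in darkness neither.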